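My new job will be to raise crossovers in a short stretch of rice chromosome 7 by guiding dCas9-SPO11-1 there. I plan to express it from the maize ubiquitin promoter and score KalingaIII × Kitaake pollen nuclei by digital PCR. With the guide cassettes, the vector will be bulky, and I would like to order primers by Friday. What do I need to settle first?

I'm tempted to save room by dropping the introns, but with this promoter in Kitaake, the cDNA fusion leaves spo11-1-1 plants sterile. The genomic fusion brings seed set back to around nine-tenths. Missing splice forms might explain that, though I don't need the reason to choose.

Since labs don't all get the same results, I'll verify rescue and assay noise here. For rescue, I need homozygous nulls, dCas9-only controls and an anther blot for full-length protein, because released SPO11-1 could also restore seed. Fertility won't tell me whether crossovers rise.

I also need plenty of hybrid transformants. Screening for protein, guides and target binding may leave one in a hundred.

Then there's the readout. At this distance, false recombinants can match real ones and flatten a raw ratio. Every run must include mixed pollen from the two parents, and I'll calculate (test − mixture)/(wild type − mixture). I'll pool to about 10,000 genotyped nuclei each, or more if mixture and wild type are close.

On Friday I'll order primers for the genomic gene and sow both parents.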